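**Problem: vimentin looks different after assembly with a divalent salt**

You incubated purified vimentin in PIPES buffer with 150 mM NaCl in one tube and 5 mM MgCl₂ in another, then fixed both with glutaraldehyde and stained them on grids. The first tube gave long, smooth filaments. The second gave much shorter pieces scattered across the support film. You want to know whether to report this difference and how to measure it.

Continue with negative-stain electron microscopy and measure the short filaments as your product. Grids are known to mislead when vimentin is assembled with zinc, which can create very large bundles while leaving only scarce, irregular material on the film. Those reactions need to be assembled on a slide and viewed unwashed by light microscopy. Your divalent salt is magnesium, which gives short filaments that are readily seen on grids. A light microscope would not resolve them.

1. Set up fresh NaCl and MgCl₂ reactions from one protein stock, matching concentration, temperature and time. Filaments lengthen during incubation, so unequal timing can create a difference by itself. Include a sample without added salt to show the starting material.
2. Stop all reactions with the same glutaraldehyde treatment that you used before.
3. Apply a few microlitres to a freshly glow-discharged, carbon-coated grid and allow about a minute for adsorption. Blot, wash, apply your usual stain, blot again and air-dry. If filaments overlap too much to trace, dilute the fixed sample and make another grid.
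4. Survey at low magnification for even staining. Then photograph fields from several grid squares by a fixed rule, so that you do not favour attractive examples.
5. Calibrate the image scale and trace the length of each filament with two visible ends. Record how many run out of the frame, since dropping them biases lengths downward, and use montages if they are common. Measure widths at higher magnification.
6. Repeat with independent assembly reactions, and treat each reaction as one replicate when comparing salts.

Report the length and width distributions with representative images, salt concentrations and incubation time. If the difference holds across replicates, conclude that magnesium yields shorter filaments than NaCl under your conditions.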